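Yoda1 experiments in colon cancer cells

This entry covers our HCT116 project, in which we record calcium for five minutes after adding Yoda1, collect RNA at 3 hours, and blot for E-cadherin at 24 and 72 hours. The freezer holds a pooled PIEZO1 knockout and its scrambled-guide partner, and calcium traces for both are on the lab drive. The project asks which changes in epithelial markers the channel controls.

Establish dependence separately for every readout. PIEZO1 loss often erases Yoda1 effects even after four days, but a flat calcium trace cannot promise that, because long exposure may engage other routes. Early transcript responses can shrink while protein changes largely remain. Published outcomes disagree, so check ours directly.

1. Plate both lines together, include vehicle at each time, and perform at least three independent experiments. Compare baselines, since a shifted starting level can distort fold changes.
2. Verify the missing calcium response at every passage used, through the top dose. Genotype the pool and limit passaging, because its composition can drift.
3. Apply ATP for calcium and EGF for marker responses. Cells that respond to nothing would falsely suggest PIEZO1 dependence.
4. Measure RNA and protein over several doses in both lines. Dependence may differ by dose and endpoint, and off-target effects also grow with concentration.
5. Compute R = log(treated/vehicle in knockout) / log(treated/vehicle in control) for each endpoint. This is the central result, giving the fraction retained, from zero for complete dependence to one for none. Show its uncertainty, as small control responses make it unreliable.
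6. Test the genotype-by-treatment interaction, matching by experiment. Significance in one line but not the other does not show that they differ.
7. Confirm with siRNA to guard against editing artifacts. Add an intracellular chelator to the early assay to test its need for calcium.
8. Take any surviving response into validated null clones before labeling it off-target. Functional cells left in the pool could also produce it, and persistence alone does not mean the knockout failed.

Draw mechanistic conclusions where controls respond strongly and R is low, assigning PIEZO1 only the eliminated portion. Our schedule confounds time with readout type, so it cannot show that late effects are generally off-target. Do not extend a residual to other lines, agonists or stretch.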